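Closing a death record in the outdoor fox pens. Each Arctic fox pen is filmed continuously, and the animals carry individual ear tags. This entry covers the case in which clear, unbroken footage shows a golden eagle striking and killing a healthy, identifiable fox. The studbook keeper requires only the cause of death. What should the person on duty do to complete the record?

1. Watch the whole attack, because it supplies the cause directly. Without footage, you would open the mouth and skin the neck and shoulders, since some eagle-killed captive Arctic foxes have punctures there but none in the skull, and some have feathers in the mouth that merit follow-up. Here, neither finding could alter the answer.

2. Match the ear tag to the filmed animal, so that the correct record is closed.

3. Archive the clip so that others can verify it, and enter golden eagle predation without further dissection.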